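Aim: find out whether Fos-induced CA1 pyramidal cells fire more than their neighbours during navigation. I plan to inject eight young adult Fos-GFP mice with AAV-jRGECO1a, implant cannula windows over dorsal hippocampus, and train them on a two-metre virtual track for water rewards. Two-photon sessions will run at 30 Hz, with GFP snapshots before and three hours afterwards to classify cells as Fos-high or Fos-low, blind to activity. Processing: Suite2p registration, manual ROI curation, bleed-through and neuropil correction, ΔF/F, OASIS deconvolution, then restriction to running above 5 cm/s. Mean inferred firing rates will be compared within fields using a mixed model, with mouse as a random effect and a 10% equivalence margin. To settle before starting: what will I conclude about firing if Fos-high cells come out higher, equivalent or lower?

All three interpretations depend on a spike producing the same signal in both classes of cell. Several threats to that are already handled. Comparing within fields largely matches optics and behaviour, the speed threshold excludes most immobility-related bursts, and neuropil correction limits borrowed activity. The blue-light photoswitching of jRGECO1a is a minor concern under two-photon excitation.

The indicator does more than report calcium, however. It can accumulate in lysosomes as fluorescent material that no longer responds, including a species that emits green. The red component inflates baseline fluorescence and shrinks ΔF/F, while the green component can pass for Fos-GFP. A fixed bleed-through coefficient will not fully remove something that varies between cells. Heavily loaded cells could therefore look both Fos-high and quiet. Fortunately, these deposits should change little over three hours, so your paired snapshots can separate them from induction.

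The harder problem is that Fos induction itself depends on calcium. Selecting Fos-high cells may select those with more calcium entry per spike, or more bursting. Because jRGECO1a misses many isolated spikes and responds nonlinearly to bursts, OASIS could report different rates for cells firing equally often. That bias could plausibly exceed 10%, and the mixed model cannot remove it.

A higher result would therefore support greater calcium activity during running, which could reflect more spikes, more bursts or larger transients. An equivalent result, with the whole interval inside your margin, would support similar calcium activity while leaving differences in isolated spikes open. A lower result would suggest less detected activity, with indicator loading or less bursty firing as alternatives to fewer spikes.

I would proceed with two precautions. Classify cells by the increase in nuclear GFP, excluding cytoplasmic puncta, and calibrate the imaging against juxtacellular recordings from a subset of both classes during running. I am fairly sure that without that calibration, all three outcomes risk misleading you about firing rate, and equivalence most of all.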